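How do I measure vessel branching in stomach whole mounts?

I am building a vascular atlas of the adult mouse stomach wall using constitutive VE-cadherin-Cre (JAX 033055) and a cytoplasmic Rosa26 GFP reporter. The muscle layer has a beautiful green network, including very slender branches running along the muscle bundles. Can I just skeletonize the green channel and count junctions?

A Cre reporter permanently records past expression, and this strain marks nearly all nodose and lumbar dorsal root ganglion neurons, probably through transient embryonic activity. Your slender branches could therefore be sensory axons. Stain for CD31 and skeletonize only positive tubes. Evidence across reporters is thin, so count GFP-positive cells among NeuN-positive neurons in nodose and dorsal root ganglia from several untreated adults, with reporter-negative controls. Sympathetic stellate neurons are spared and cannot substitute. Tie2-Cre is an alternative that leaves dorsal root ganglion neurons unlabeled.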